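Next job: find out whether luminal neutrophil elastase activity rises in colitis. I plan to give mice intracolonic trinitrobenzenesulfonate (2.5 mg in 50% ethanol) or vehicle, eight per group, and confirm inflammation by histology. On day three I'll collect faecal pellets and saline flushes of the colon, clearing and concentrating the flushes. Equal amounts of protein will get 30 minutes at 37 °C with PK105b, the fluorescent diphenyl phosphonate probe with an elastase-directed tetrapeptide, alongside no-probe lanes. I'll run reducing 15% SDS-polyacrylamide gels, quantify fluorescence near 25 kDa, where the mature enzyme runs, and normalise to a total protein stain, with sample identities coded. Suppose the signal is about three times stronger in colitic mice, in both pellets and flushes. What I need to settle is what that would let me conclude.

My readout is any protein near 25 kDa that reacts with the probe, so I need to ask what else fits that description. The gut lumen contains pancreatic elastases, chymotrypsin and trypsin, all serine proteases of about that size. Pancreatic elastase shares neutrophil elastase's preference for small aliphatic residues and survives transit well. An elastase-directed peptide gives only relative selectivity, and a covalent probe accumulates on slower targets over 30 minutes. Digestive enzymes could easily outnumber the neutrophil enzyme here, particularly as leaked plasma antiproteases will inhibit some of the latter. My no-probe lanes only exclude intrinsic fluorescence.

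Would that background cancel against vehicle? I can't assume so. Colitic mice eat less, have altered transit and carry a disturbed microbiota, which normally degrades pancreatic proteases. Those changes could plausibly shift surviving digestive activity severalfold. Agreement between pellets and flushes doesn't help, because both sample the same contents, and histology confirms inflammation without identifying the band.

My denominator changes too. Blood, exudate and shed cells add protein in colitis, while dietary protein falls. Equal loading therefore compares different mixtures, and could dilute a real rise or exaggerate one. That affects the size of the ratio, though the band's identity is the larger problem.

I could conclude only that probe-reactive serine protease activity near 25 kDa is about three times higher per unit protein. I expect much or most of that band to be pancreatic, so I couldn't claim a rise in luminal neutrophil elastase. To settle it, I'd immunoprecipitate labelled samples with antibodies specific for neutrophil elastase, pancreatic elastase and trypsin, and see which removes the fluorescence, or compare colitic mice lacking neutrophil elastase. I'd include inflamed colon tissue as a positive control, then quantify the neutrophil-specific signal per faecal mass or whole flush.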